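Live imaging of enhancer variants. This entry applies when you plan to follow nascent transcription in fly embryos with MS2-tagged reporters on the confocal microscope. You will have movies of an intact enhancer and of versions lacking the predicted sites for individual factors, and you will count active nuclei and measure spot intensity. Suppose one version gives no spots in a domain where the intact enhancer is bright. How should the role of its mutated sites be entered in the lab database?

Enter the sites as "required for expression," and image a double mutant with a candidate repressor's sites before entering them as activating.

Nuclei go dark whether you remove an activator or release a repressor. In embryo reporters of the even-skipped enhancer for stripes 2 and 7, stripe 2 disappears when predicted Caudal sites are mutated and dims slightly when Hunchback sites are mutated. With both mutated, it reappears, because the sequences at the Caudal sites normally prevent Hunchback from repressing. This is called counter-repression. Its reach beyond that enhancer isn't established, so test your own as follows.

1. List factors with sites in your enhancer that are present in the darkened nuclei and repress elsewhere. Keep those whose single mutants look nearly normal, since a blocked repressor has little repression to relieve.
2. Inspect each planned substitution for overlapping sites. Damage to another factor's site can change the pattern too.
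3. Build the wild type, the silencing mutant, the candidate repressor mutant and the double. Place all four at one genomic insertion site so that position cannot account for their differences.
4. Measure the same domain at the same stage in each line, so that you are comparing equivalent nuclei.
5. Compare the double with the silencing mutant. Returning spots show that the loss depended on the candidate's sites.
6. Compare the candidate's single mutant with the wild type. This step decides the interpretation, because removing an ordinary repressor's sites can also produce a rescue.
7. Record counter-repression if expression returns in step 5 and does not increase in step 6. Credit the mutated sequences, since these constructs test DNA and do not identify a blocking protein.
8. If the double stays dark, both activation and a different repressor remain possible. Keep the original database entry and move to the next candidate on your list.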